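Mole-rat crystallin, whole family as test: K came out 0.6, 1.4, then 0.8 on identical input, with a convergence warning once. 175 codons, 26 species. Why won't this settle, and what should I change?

Most likely the likelihood surface is nearly flat. A conserved gene of 175 codons offers few substitutions for RELAX's many parameters, so runs stop at different local optima.

Compare the three log-likelihoods. If they are within about two units, the data can't distinguish relaxation from intensification. If one is clearly best, the others got stuck.

In current HyPhy, try --models Minimal --rates 2 --starting-points 10 --grid-size 1000. Run it five to ten times and keep the best likelihood, provided it recurs. If an omega class is enormous, check for a misaligned stretch.

Should K still wander, report it as inconclusive and fit a simpler two-ratio model in codeml, or concatenate several crystallins. Keep any other subterranean species out of the reference set, since they dilute the contrast.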